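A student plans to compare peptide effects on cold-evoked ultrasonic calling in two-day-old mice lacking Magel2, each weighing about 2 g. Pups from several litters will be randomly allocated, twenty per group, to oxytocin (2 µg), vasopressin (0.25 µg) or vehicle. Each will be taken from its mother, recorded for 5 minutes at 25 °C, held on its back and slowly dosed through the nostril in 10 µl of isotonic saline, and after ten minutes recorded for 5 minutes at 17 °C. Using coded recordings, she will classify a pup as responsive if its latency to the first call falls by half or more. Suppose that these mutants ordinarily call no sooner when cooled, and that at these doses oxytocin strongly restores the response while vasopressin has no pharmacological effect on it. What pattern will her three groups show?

Dosing falls between the two recordings, so a change in latency could reflect handling as well as cooling and peptide. Being held supine and having liquid placed in the nose can provoke calling. To obscure the comparison, however, that arousal would have to persist for ten minutes and halve latency in most vehicle pups. Handling-evoked calling generally subsides much sooner, and all three groups receive the same treatment, so it is unlikely either to mimic or to hide a strong oxytocin effect.

The volume also deserves thought, because 10 µl is large for a 2 g pup's nose, and aspiration could suppress calling. With slow delivery, much of the excess should be swallowed or expelled, and there is time for recovery. Breathing should be watched, but occasional affected pups would not erase a strong rescue.

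Finally, first-call latency is variable, so some pups will halve their latency by chance. This gives a nonzero background of apparent responders, shared by all groups.

The oxytocin group should therefore show clearly shorter latencies at 17 °C and the highest responsive fraction, probably a majority. The vasopressin and vehicle groups should show little systematic change, with similar minorities classified as responsive. A few responders after vasopressin would represent background variation rather than partial rescue.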